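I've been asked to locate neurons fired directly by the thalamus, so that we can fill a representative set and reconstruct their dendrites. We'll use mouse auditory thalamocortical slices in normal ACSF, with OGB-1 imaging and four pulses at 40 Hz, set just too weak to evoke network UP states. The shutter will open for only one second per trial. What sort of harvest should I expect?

Bleaching would be most people's concern, but such brief exposures should keep it small. I'm more interested in how the test's strength gets fixed, because it depends on something other than the cells I want. A test adjusted to a ready responder can leave a less responsive one at background, and then "needs more" gets recorded as "can't".

Immunologists meet this with MEM154, an antibody that recognises one receptor variant on donor cells. Engineered cells with that same variant can barely stain and be misclassified, probably because they display much less receptor.

My ready responder may be the network itself. If so, I should expect a handful of erratic cells, and our reconstructions would represent only the easiest targets to fire. The analogy can't tell me which threshold comes first, but the limited evidence in auditory slices does: UP states often begin below the current needed for short-latency spikes, probably because a few excitable deep-layer cells ignite the rest. Turning the current down loses the direct targets too.

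So I'll raise it until consecutive trains evoke UP states, typically at 50–100 μA, then wash in ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. Once the bursts are gone at that current and the early field potential is unchanged, I'll pick candidates from at least nine averaged trials, checking spike latency and jitter as I patch them.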